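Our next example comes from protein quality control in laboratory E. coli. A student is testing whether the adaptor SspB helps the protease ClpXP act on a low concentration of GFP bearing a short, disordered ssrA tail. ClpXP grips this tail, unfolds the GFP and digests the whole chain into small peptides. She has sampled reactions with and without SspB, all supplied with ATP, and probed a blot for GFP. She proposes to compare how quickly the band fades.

Before trusting any disappearing-band assay, ask what a molecule looks like after the enzyme has finished with it. If a protease snips off the end of a tail and lets go, most of the mass and epitopes survive. Product can then pass for substrate on a blot, and you need a dye at the end of that tail to reveal the released peptide.

Our student's substrate certainly has a tail, but remember what ClpXP does with it. It uses the tail as a handle and consumes the entire protein, epitopes included. Loss of the band is therefore a fair measure of degradation, and her proposal is sound.

She should measure each band on an unsaturated image, subtract background, and express it relative to the first sample. Then she should compare the early slopes with and without SspB across independent reactions. A tube lacking ClpXP will tell her whether GFP is being lost for some other reason, such as sticking to plastic. If that control holds steady and the adaptor steepens the decline, SspB stimulates degradation under her conditions.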